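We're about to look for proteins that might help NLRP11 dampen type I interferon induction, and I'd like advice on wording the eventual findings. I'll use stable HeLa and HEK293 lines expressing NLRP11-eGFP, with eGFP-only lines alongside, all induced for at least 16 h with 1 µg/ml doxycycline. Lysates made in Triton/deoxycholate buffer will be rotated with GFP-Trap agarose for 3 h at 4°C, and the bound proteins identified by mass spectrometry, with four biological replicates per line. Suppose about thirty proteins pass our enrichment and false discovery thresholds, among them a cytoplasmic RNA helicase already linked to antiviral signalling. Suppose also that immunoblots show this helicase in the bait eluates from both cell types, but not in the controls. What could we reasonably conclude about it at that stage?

Let's start with what we would have in hand. The helicase comes down with NLRP11-eGFP, fails to come down with eGFP, and does so in two cell types, with its identity confirmed by immunoblot. The controls share the tag, beads and doxycycline, so simple sticking to the beads or to eGFP is an unlikely explanation.

Could the tag have spoiled NLRP11? It could mask a surface and cost us some partners, but that mainly limits what we can say about absent proteins. To explain this hit, it would have to misfold the bait enough to create an artificial association. Terminal eGFP fusions are commonly tolerated, and nothing here suggests gross misfolding. Checking that the fusion still dampens interferon induction belongs with the functional follow-up, and we can report the co-purification without it.

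Then we ask what holds the two together. We have an overexpressed bait sitting in lysate for three hours, and a helicase that binds RNA. Another protein or RNA could bridge them, or they could meet after lysis. Those are realistic possibilities, and they would matter if we claimed direct binding or an endogenous complex. They leave a claim of association in lysates intact. RNase treatment and an endogenous or reciprocal pull-down would help us go further.

So we can reasonably conclude that the helicase specifically co-purifies with tagged NLRP11 and is a good candidate to pursue. We could write: "The helicase was enriched with NLRP11-eGFP relative to eGFP, and this association was confirmed by immunoblotting in HeLa and HEK293 cells. Given its known role in antiviral signalling, it is a candidate mediator of NLRP11's effect on type I interferon induction." Whether the contact is direct, and whether NLRP11 needs the helicase to dampen the response, remain questions for binding and depletion experiments.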